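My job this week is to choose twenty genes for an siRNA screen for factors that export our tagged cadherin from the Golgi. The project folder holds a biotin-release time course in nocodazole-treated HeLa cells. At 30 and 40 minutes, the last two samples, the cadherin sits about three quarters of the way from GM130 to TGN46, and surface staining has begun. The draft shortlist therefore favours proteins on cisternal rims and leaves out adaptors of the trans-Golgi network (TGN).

The whole order depends on where this cargo exits, and these images cannot tell me that. Their readout is a weighted mean, Σfᵢxᵢ. A quarter of the cadherin at position 0 and three quarters at position 1 gives 0.75, even with nothing in between. Since biotin release is effectively irreversible, late arrivals could be refilling the cis side while earlier molecules collect in the TGN. I could be dropping the very adaptors we hope to find.

Before ordering, I will do four things.

First, I will follow release for an hour or longer, using cycloheximide to limit new synthesis. The stored pool still has to drain, so my endpoint is an empty ER with usable Golgi signal. This is the quickest way to learn whether the shortlist is misdirected.

Second, I will stain galactosyltransferase alongside both existing markers. Does cadherin match it and then move beyond it? I will inspect single stacks too, because widened profiles hint at mixed pools.

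Third, I will request immunogold labelling at 30–40 minutes. We will orient stacks by GM130, define the TGN as the tubulovesicular region past the final cisterna, and calculate the percentage of gold per compartment over more than 15 stacks. Peaks at both ends would show that the mean misled us.

Fourth, I will run a soluble companion reporter whose furin site gives a clear size shift, blotting cells and medium over time. Largely uncut cellular protein with exclusively cut secreted protein supports TGN transit, though only for that reporter. Furin also acts after the Golgi, and uncut protein in medium could mean bypass, incomplete processing or lysis.

Other groups have had mixed results, so I must verify the route for our cadherin. If the tests agree on transit, TGN adaptors get priority. Until then they stay in, because passage is likely but untested.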